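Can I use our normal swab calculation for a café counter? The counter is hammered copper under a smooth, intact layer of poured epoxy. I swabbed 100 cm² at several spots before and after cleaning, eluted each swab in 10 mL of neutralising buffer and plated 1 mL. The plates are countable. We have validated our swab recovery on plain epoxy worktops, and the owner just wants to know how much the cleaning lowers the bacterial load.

Yes, your normal calculation applies, because the surface you sampled is epoxy.

Recovery figures from inert materials become unreliable when bacteria sit on exposed copper. The metal appears to injure cells so that they die during swabbing and elution, even though they could still grow if pressed onto gel. Contact counts can then be hundreds of times higher than swab counts. That requires exposure to the metal or its ions, and your intact resin keeps both away from the bacteria. Your validation on epoxy is therefore the relevant one.

You plated a tenth of the liquid, so multiply each colony count by 10 and divide by 100 cm². If you normally correct for recovery, divide that result by your validated recovery fraction. The cleaning effect is mean log10(count before) − mean log10(count after), and a value of 1 means a tenfold drop. A constant recovery fraction cancels in that subtraction.

Give the owner the reduction and the spread between spots, and state that you used swabs. This counter calls for no additional sampling method.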